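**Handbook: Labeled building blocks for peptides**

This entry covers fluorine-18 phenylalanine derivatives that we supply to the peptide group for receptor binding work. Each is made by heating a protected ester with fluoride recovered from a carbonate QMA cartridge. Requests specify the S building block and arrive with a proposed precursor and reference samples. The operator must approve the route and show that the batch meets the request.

1. **Specify N-trityl and tert-butyl protection.** This choice dominates, because it can prevent detectable racemization even with hydroxide. Boc tert-butyl esters racemize partly, and Boc methyl esters almost fully, even with tosylate.
2. **Rinse the 46 mg cartridge with 2 mL of water only.** Neutral tosylate dislodges basic anions, and bicarbonate pretreatment raises aqueous eluate pH further.
3. **Trap fluoride and wash with 0.5 mL of anhydrous methanol.** This removes water.
4. **Elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.** Evaporate for 5 minutes at 60 °C under reduced pressure and argon, since methanol suppresses fluoride reactivity.
5. **Label in 0.5 mL of anhydrous acetonitrile.** Begin with 5 minutes at 85 °C to keep heating brief.
6. **Run racemate, precursor and product on chiral HPLC.** The racemate proves separation, and peak areas give enantiomeric excess as 100 × (S − R)/(S + R). Always measure it, because our expectations rest on limited tyrosine-type evidence. If it falls sharply, revisit step 1 first.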